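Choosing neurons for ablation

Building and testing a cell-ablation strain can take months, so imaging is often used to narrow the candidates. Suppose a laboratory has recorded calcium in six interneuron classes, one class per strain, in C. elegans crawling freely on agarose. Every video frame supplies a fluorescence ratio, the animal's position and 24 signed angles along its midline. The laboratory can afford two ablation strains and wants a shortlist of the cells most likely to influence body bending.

The shortlist depends on how bending is scored. Ranking cells by the change in summed absolute angles can put a strong candidate last. That total blends regular undulation with turning, and one tends to weaken as the other strengthens. A cell associated with switching between them may barely affect the score. Measure the two separately before discarding any candidate.

1. Pool wild-type angle vectors θ from both straight travel and turns, and run principal component analysis. Keep the resulting components, called eigenworms, fixed for all six strains.
2. Rebuild each frame's undulation from the first two: u = (θ·e₁)e₁ + (θ·e₂)e₂. Assign everything left over to turning: r = θ − u.
3. Sum across segments to obtain U = Σ|uᵢ| and T = Σ|rᵢ|. Calculate Σ|θᵢ| directly, since it generally differs from U + T.
4. Check the split. Four eigenworms should explain roughly 85% of the variance or more, u should form travelling waves whose frequency follows speed, and T should grow with path curvature. Inspect high-T frames for tracking faults.
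5. Retain forward movement only. Reversals and pauses can have large calcium signals and need their own analysis.
6. Average all three amplitudes around each cell's calcium peaks, even if its whole-recording correlations are negligible. Begin with comparison windows of one to two seconds, adjusted to the transients.
7. Require effects to recur across animals, exceed those from time-shifted traces and be absent with a calcium-insensitive fluorophore.

Shortlist the cells with the clearest reproducible change in either mode. Give no double credit for opposite changes, because U and T are already inversely related. Some cells may be flat in both.

Neural evidence for this masking is limited to one cell type in food-deprived animals, so the controls matter. The ranking also cannot distinguish cells that command bends from cells that sense them. Score the ablated animals with the same eigenworms, or their phenotype could disappear into the total too.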